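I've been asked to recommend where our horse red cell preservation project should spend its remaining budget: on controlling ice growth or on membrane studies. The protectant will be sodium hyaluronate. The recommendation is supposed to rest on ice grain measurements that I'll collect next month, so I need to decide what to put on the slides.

The natural first move is to compare hyaluronate with buffer and, if the grains match, send the money to membranes. That could close the ice work for a bad reason. With sheep red cells at 8%, 136 kDa hyaluronate cuts grain size by roughly 40%, despite neither having much visible effect separately. I can't assume the same for horse cells at our density, so the budget decision needs a direct test.

I'll put horse cells in buffer beside horse cells in hyaluronate, using the dose and density we intend to bank. The two solutions without cells will go in the same run. Each gets three independent preparations, 20 minutes at −8 °C after flash-freezing, and a mean of the ten largest grains per field. A proven inhibitor must register both with and without cells before I act on a negative.

If hyaluronate does nothing in either pair, I'll recommend membranes first. If it shrinks grains, even just with cells, ice remains a candidate, though its link to survival still needs testing. In that case I'll recommend funding ice work in cell suspensions, with survival measured alongside.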